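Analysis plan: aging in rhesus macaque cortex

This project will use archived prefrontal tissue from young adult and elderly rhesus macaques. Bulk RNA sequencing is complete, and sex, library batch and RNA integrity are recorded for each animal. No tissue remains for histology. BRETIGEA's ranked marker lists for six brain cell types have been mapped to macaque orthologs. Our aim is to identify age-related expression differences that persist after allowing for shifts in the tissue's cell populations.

Each cell type must qualify before it becomes a covariate, because a score can be computed even from unrelated genes. Oligodendrocyte progenitors (OPCs) are the likeliest to fail. Their BRETIGEA markers give unstable estimates in older human cortex and intercorrelate at around 0.1, whereas the other five sets reach about 0.4–0.8. Whether this carries over to macaques is uncertain, so our own data will decide.

Coherence will be measured as the median pairwise Pearson correlation, across animals, among each type's 100 highest-ranked markers. The human values will serve as informal benchmarks.

Stability will be measured by correlating estimates from 100 random marker draws. Each draw will contain 50 of the leading 500 genes, or 25 of the leading 250 for OPCs. We will avoid nested lists, whose shared genes inflate agreement.

Types that perform poorly on both measures will be omitted, while OPCs will stay if they perform well. Singular value decomposition scores for qualifying types will join age group, sex, batch and RNA integrity in a model of expression not previously corrected for covariates.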